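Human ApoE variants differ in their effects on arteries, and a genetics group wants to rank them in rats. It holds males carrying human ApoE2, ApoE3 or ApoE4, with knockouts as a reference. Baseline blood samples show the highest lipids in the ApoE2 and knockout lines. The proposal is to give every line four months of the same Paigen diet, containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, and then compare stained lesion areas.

A lesion measurement requires both months of lipid exposure and an animal that survives them. Circulating lipid changes at the rate of input minus clearance. ApoE helps clear lipoproteins, so its absence, or the poor receptor binding of ApoE2, probably lets a large input become an acute overload.

The proposed diet can therefore kill every knockout within two weeks, apparently through pulmonary edema, and ApoE2 rats about as quickly, with fat emboli. Wild-type, ApoE3 and ApoE4 rats tolerate it for months. The design follows from this difference.

1. Poor clearance raises cholesterol even on chow, so consider chow first. Knockouts develop mild root lesions on it by six months old.

2. If that is insufficient, raise input less, using a 15% fat Paigen diet or a cholate-free Western diet. Neither is guaranteed safe, even if introduced slowly.

3. Only vulnerable genotypes can reveal the danger, so pilot a few knockouts and ApoE2 rats for at least four weeks, leaving the remainder on chow. Because death may precede weight loss or abnormal liver tests, observe breathing and activity at least twice daily throughout. Sample lipids at baseline, near day five and weekly. A continuing steep climb calls for withdrawing the diet, and labored breathing calls for euthanasia. Survivors may still die later.

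4. Overload leaves traces, so promptly examine each casualty's lungs, right ventricle, aorta and kidneys. Paraffin processing extracts fat, so apply Oil Red O to frozen sections. Edema or emboli rule the diet out.

5. Lesions appear at the root, so measure there, in ten sections roughly 180 µm apart through the valve. Each rat's score is the mean of 100 × stained plaque area / root area. Include chow groups for every genotype to isolate the diet's contribution.

This reasoning supplies no safe threshold, because the ingredients' separate effects are unknown. The evidence is limited to one laboratory's Sprague Dawley males and may not extend to females, other lines or mice. Results elsewhere are inconsistent, so let the pilot test your colony.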